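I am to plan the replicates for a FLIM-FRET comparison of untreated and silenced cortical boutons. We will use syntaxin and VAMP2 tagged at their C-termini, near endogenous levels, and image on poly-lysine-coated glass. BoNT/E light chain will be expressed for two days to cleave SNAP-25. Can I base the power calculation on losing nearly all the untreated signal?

Leftover complexes from earlier fusion would be the obvious worry, but two days lets them clear. What gives me pause is using a molecular sign to represent a finished job. Pancreatic progenitors, after all, can display the right identity markers and still make few insulin-producing cells.

That trap needs a signal that arises before the step that fails. N-terminal SNARE tags supply one: silenced boutons remain about 16% bound, probably through binary complexes at active zones, even as shafts go to background.

Our tags, however, are C-terminal, and report only the cis complexes left after fusion. The signal comes after the blocked step, so earlier pairing cannot sustain it. I can make the usual assumption. I'll take the untreated signal above background as approximately the expected drop, estimate variance between independent cultures, and calculate replicates normally, with no allowance for persistent hotspots.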